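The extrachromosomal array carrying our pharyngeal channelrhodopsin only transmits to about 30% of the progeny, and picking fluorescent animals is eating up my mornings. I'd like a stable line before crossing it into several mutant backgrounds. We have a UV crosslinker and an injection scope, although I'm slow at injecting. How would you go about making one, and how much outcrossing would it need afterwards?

I'd integrate the existing array with your crosslinker and outcross four to six times. That needs no injections, and 30% transmission is helpful because integrants stand out. Allow two to three months altogether.

1. Put about 100 fluorescent L4s on an unseeded plate, since bacteria shield them from UV.

2. Irradiate with the lid off at 254 nm and about 300 J/m². That is 30 mJ/cm², or 300 on a display reading in units of 100 µJ/cm². Lamps vary, so try half that dose too, and use the highest that leaves reasonable broods.

3. Recover them on food at 20°C, about five per plate.

4. Single 200 to 300 fluorescent F1s and keep plates with roughly 75% or more fluorescent progeny. Expect only a few true integrants.

5. Single six to eight fluorescent F2s from each candidate, and keep those giving 100% transmission for two further generations.

6. Outcross two or three independent lines to your wild type, passing the transgene through males, then make them homozygous again and freeze them.

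Compare the lines for baseline pumping and light responses on all-trans retinal, with a control lacking retinal, because expression can change on integration. Outcrossing won't readily remove linked damage, so agreement between independent lines is your best reassurance. Map each insertion to a chromosome too, so you can choose one unlinked to your mutations.

If singling is the bottleneck, let the irradiated populations starve, chunk them onto fresh plates, then single about 200 fluorescent animals and look for 100% transmission. This takes longer, but enriches for integrants as the free array is lost. Keep only one line per original plate.

Should two rounds fail, try gamma or X-rays at about 35 to 40 Gy if you can borrow a source. A single copy inserted by MosSCI or CRISPR is better when you need a defined site and a clean background, but it means injecting or outsourcing, and expression may be too weak for reliable pacing.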